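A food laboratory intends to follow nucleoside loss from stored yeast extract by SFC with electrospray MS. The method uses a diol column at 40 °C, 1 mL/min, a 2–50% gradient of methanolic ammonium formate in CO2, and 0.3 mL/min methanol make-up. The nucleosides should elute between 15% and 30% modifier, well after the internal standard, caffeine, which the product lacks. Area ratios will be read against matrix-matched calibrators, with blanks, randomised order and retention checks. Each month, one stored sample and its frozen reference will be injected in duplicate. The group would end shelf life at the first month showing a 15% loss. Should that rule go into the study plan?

Nucleosides that survive storage pass through extraction, the column and the electrospray before becoming an area ratio. The frozen reference supplies a reasonable starting level, and matrix-matched calibrators account for average suppression. Blanks and retention checks cover carryover and drifting peaks, while the absence of native caffeine rules out a background contribution to the standard.

After the column, the CO2 expands and cools, leaving solutes to reach the source in the remaining liquid. Methanol make-up limits precipitation, but does not equalise conditions. Caffeine, eluting early, arrives in little more than 0.3 mL/min of liquid with little ammonium formate. The nucleosides arrive in 0.45 to 0.60 mL/min, before any split, with more salt and different yeast components. They may be protonated, form unmonitored sodium or potassium adducts, or fail to ionise. Fluctuations in transfer and ionisation at those moments need not match the ones caffeine experienced. Dividing by caffeine can therefore add noise instead of cancelling it, and neither calibration nor randomisation removes that scatter.

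The final number compares two means of only two injections each. If, for illustration, individual ratios varied by 10%, the estimated loss would also have a standard error near 10 percentage points. A sample that had truly lost 5% would then cross the threshold about one month in seven. Over six such months, the chance of at least one false crossing would be roughly 60%. Actual precision may be better, but nothing stated establishes it, and duplicate injections do not average out differences between packs or extractions. Stopping at the first crossing turns one low result into a permanently shortened shelf life.

The rule should not enter the plan as written. Replace caffeine with isotope-labelled nucleosides added before extraction, so that each standard shares its analyte's losses and spray conditions. Then treat a 15% loss as provisional until it is repeated in independently extracted stored and frozen packs. If the repeat confirms it, end shelf life at that month, and otherwise continue sampling.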